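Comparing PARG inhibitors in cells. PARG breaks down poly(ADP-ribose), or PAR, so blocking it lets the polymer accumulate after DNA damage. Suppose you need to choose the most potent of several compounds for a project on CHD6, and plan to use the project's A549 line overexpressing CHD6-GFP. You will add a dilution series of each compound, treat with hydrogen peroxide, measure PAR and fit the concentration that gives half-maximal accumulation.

1. Run the potency series in GFP-only cells. Overexpressed CHD6 lowers peroxide-induced PAR in A549 cells even when PARG is blocked, so a good compound could give a shallow curve and appear inactive.
2. Establish the signal range before titrating. Give both lines 5 µM of a proven PARG inhibitor, with and without 1 mM peroxide in medium, for 1 hour. Blot whole lysates for PAR, GFP and a loading control. The GFP-only cells must show clear induction, or there is nothing to fit.
3. If only some cells express the construct, stain for PAR and score the GFP-positive ones, because their neighbors would hide the suppression.
4. Hold peroxide exposure constant across doses, and include vehicle and the proven inhibitor. These define the bottom and top of the response.
5. If the project later asks whether CHD6 associates with PAR, capture it from extracts on biotin-PAR beads and blot for GFP. This avoids depending on the cells' reduced supply.

Select the compound from the GFP-only curves, and do not discard any for a weak response in the CHD6 line.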